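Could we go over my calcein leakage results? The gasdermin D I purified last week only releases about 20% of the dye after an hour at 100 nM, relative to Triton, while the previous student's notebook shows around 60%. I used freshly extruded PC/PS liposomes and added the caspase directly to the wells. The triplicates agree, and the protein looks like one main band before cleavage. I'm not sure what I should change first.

Check cleavage under your assay conditions first. A clean starting band doesn't show activation, and caspase diluted into a well can cut slowly. I'd work in this order:

1. Blot a sample from a well after the hour. If full-length protein remains, pre-cleave at 2 to 5 µM for an hour at 37°C with fresh caspase and 2 mM DTT, then dilute straight into liposomes.

2. Compare your liposomes with the notebook's. More total lipid means less protein per vesicle, and gasdermin D binds PS fairly weakly. Match lipid concentration, PS percentage and temperature, and use 10 to 20% cardiolipin as a positive control.

3. If cleavage is complete and cardiolipin liposomes also respond poorly, suspect oxidised or aggregated protein. Add fresh DTT, spin and remeasure the concentration, then try gel filtration or repurify if needed.

One plate can separate these: run 30, 100 and 300 nM, pre-cleaved or cleaved in the well, on both lipid mixtures. Include the previous student's protein if any survives.

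Look at the raw readings too. Subtract the liposome-only baseline from both sample and Triton values, and check that the notebook did the same, since skipping that inflates apparent release.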